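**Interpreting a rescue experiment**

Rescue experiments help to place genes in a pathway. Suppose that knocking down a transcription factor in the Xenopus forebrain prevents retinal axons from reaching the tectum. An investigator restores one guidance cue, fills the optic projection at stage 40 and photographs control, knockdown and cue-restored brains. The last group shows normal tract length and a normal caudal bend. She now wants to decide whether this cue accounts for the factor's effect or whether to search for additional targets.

That decision depends on whether rescue is complete. A minority of axons can restore length and angle while the others remain stuck at the bend. In each well-filled brain, scored blind, she should therefore divide the tract's maximum width past the bend by its width at the bend.

Values near the control level, about 1, support rescue, although loosened bundling downstream can inflate them. Persistently low values, with endings at the bend, indicate incomplete rescue and leave additional targets possible. Width only approximates axon number, so it cannot give a percentage rescued.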